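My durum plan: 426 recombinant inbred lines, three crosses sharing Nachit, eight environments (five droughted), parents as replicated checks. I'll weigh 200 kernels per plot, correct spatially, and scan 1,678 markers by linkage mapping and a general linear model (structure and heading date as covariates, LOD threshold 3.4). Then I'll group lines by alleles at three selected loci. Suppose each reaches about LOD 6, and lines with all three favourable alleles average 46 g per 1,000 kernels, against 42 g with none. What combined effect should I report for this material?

If 4 g proved wrong despite well-behaved checks, I'd first suspect choosing the loci and estimating their effects in the same lines. That favours lucky overestimates, which replicated parents can't reveal. The inflation is severe when peaks barely clear the threshold, but LOD 6 corresponds to roughly 5.3 standard errors, against 4.0 for the cutoff. I'd roughly expect inflation of 5 to 15%, leaving most of the difference intact.

I'd next wonder whether the extreme groups come from different crosses or differ in heading date, since raw means don't inherit the scan's adjustments. However, the loci were detected with those covariates included, and all crosses share Nachit. With 426 lines, LOD 6 implies roughly 6% of variance per locus, or about half a standard deviation between homozygotes. Three such loci would give 4 g with a plausible line standard deviation near 2.7 g, so I needn't invoke confounding.

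I'd report about 4 g per 1,000 kernels, or 9.5% above lines with no favourable alleles, averaged over these eight environments. I'd give group sizes and a family-adjusted confidence interval, and label it an estimate from the mapping population that may be slightly optimistic.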